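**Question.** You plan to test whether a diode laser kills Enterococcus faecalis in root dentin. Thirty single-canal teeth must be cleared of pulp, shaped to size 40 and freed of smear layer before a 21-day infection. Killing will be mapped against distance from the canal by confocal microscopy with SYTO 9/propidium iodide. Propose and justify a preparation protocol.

**Model answer.** The cells will be stained and measured together with the porous material that houses them. A support with so much surface can gather a probe through numerous weak interactions, and the detector cannot tell this from specific binding. In receptor assays, for instance, the growth factor FGF1 can adhere to the carrier beads, making an inactive receptor look functional.

Dentin corresponds to the beads and dye to the growth factor. A preparation that encouraged red staining of the matrix would make an ineffective laser look bactericidal.

Conventional NaOCl irrigation can do this, although the evidence is largely qualitative. Particularly when combined with EDTA, it can leave uninfected dentin staining red, most strongly beside the canal, where laser killing would be expected. Dye retention in collagen-depleted matrix is the probable explanation. Thiosulfate neutralises leftover hypochlorite but cannot restore that matrix.

I would therefore use no NaOCl at any stage. I would shape with saline, open the tubules with sonically activated 17% EDTA, piloting the briefest effective exposure, and finish with ultrapure water. Alongside untreated infected and uninfected controls, I would laser some uninfected roots and image them identically to estimate the treatment's own background.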